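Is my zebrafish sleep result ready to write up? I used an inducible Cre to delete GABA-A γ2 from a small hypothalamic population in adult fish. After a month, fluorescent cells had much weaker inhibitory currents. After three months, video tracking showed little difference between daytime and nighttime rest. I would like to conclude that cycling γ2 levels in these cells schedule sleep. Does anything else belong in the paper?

Recordings sample only living neurons, and cells that lose inhibition in adulthood may die long after you validate them. In the mouse paraventricular hypothalamus, γ2 deletion can look fine at four weeks and become a lesion by eight to twelve. That evidence is mostly qualitative and may not transfer to fish, so check directly.

Collect brains at four, eight and twelve weeks. Stain for cleaved caspase-3 and count the population independently of your fluorescent reporter. Include induced Cre fish with normal γ2. Ask whether rest changes before degeneration begins, and whether it resembles what ablating these cells would do. If they die, your late tracking cannot isolate a signaling effect.

Your claim about cycling also needs a replacement experiment. Add a Cre-activated, constantly expressed γ2 copy to the floxed background and induce in adults, avoiding developmental compensation. Verify level, near-normal protein at four times of day, retained currents without a day–night difference, and survival through the last video. Flattened rest in those fish would support your conclusion.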